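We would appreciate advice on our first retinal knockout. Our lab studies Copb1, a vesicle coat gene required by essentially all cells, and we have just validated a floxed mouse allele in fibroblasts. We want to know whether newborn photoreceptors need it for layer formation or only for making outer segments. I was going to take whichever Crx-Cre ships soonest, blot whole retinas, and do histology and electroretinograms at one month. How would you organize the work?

A quick result could credit photoreceptor Copb1 with a role in layering that it does not have. If the first available strain is the 12-kb promoter line, you will also delete in pigment epithelium and parts of the brain. For essential genes, that driver can yield whorls, stunting, malocclusion, and premature death. Wait for the 219-kb BAC-Crx-Cre, which can leave layers and growth normal while outer segments still fail. Your electroretinograms could look equally poor with both.

Ask the supplier to verify the construct. Run a tdTomato cross to establish that photoreceptors recombine and pigment epithelium does not, and look at bipolar cells too. Do not skip this, because the advice comes from experience with just one gene pair.

Next, pair Cre-positive flox/+ mice with flox/flox mice, keeping Cre-negative flox/flox littermates as controls. Replace the blot with section staining, since the inner retina can mask protein loss. Examine layering and ultrastructure at postnatal day 9, record near day 15, and repeat histology near day 17. At one month, degeneration may have erased the distinction you care about.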